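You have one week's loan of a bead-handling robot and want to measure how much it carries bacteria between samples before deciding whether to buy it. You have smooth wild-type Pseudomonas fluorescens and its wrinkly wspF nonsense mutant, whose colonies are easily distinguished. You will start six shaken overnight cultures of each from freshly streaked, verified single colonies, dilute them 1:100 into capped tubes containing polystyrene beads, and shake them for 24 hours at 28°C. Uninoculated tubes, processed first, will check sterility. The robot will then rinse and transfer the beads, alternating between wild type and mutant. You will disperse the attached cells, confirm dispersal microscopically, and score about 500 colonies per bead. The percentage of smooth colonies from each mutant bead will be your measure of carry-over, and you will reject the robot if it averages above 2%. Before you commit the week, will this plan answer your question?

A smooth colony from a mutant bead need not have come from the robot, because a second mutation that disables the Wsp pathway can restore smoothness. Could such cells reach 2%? Two days from a single colony seems a short time, yet it has been found experimentally that growing a wspF mutant this way can leave a quarter or a third of the colonies smooth by the end of the bead step. That is an empirical lesson which I could not get by counting doublings. Suppressors that escape the cost of making matrix are the probable cause, but the evidence is narrow, and only plating one of my mutant beads without the robot would give the level in my cultures.

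The risk is enough to undo the test. A background ten or more times my threshold would condemn even a flawless robot, while the sterility tubes stayed clean. Nor could I comfortably subtract it. At 30% smooth, a count of 500 has a standard error of about two percentage points, before any real variation between cultures is added.

So I will not run the plan as written. I will use the cultured beads only as donors, follow each with a sterile bead in fresh medium, and plate both before transferred cells can multiply. Dividing the recipient's viable count by the donor's gives a carry-over percentage that does not depend on colony shape.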